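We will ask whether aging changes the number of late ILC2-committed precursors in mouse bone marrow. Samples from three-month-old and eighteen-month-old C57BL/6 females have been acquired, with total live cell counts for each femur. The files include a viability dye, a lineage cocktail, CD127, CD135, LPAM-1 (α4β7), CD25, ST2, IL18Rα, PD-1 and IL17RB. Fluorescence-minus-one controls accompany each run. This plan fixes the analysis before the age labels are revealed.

The primary population will be live Lin⁻ CD127⁺ CD135⁻ singlets, narrowed to ST2⁻ IL18Rα⁺ and finally to PD-1⁻ IL17RB⁺ cells. Each run's controls will determine the thresholds.

No α4β7 criterion will be applied. The standard progenitor gate would undercount this population because cells lose α4β7 while gaining IL17RB. Nor will low IL18Rα be treated as a sign of commitment, since that receptor is lost only during maturation, after ST2 appears. CD25 will be descriptive, as using it to exclude ILC2s would let roughly one in twenty through.

For each mouse, we will divide target events by live singlet events and multiply by live cells per femur. We will report the age difference with a confidence interval, treating mice as replicates.

For quality control, we will compare α4β7 on the targets with that on PD-1⁺ IL17RB⁻ progenitors, which should be brighter, and record how many targets a positive gate would remove. Because the staging has a narrow evidence base, we will inspect this pattern at both ages. Counts will describe a phenotype, with proof of commitment left to clonal assays.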